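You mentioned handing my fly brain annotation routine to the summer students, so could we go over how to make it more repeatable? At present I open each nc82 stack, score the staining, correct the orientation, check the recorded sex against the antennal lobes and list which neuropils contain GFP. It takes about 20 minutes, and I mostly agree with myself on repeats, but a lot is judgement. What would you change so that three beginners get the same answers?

I'd turn each judgement into a fixed choice with example images, and let software handle the orientation.

- Score staining as pass, borderline or fail, based on whether named landmarks are distinct, such as glomerular borders, the ellipsoid body and the calyces. Record damage separately.
- Batch-register passing stacks to JRC2018 unisex with CMTK or ANTs, so students only have to check the overlay. If that is impractical, use a Fiji macro with fixed landmarks.
- Hide the recorded sex and have students call male, female or unsure from the arch above the central complex, the ring around the mushroom body peduncle and the lateral junction where they meet. All are visibly larger in males and more reliable than DA1, which is a supporting cue. Use unwarped slices beside examples at matching depths, and test each student blind on known brains first. Flag mismatches for you, without changing the record, because dorsal damage, poor staining or sex-transforming genotypes can mislead.
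- Overlay atlas boundaries and score GFP from a fixed neuropil list as absent, passing fibres, arbors or unsure. Use slices and a standard display rule, since projections put signal in the wrong neuropil.
- Collect everything in a spreadsheet with dropdowns, scorer initials and a slice number for each positive call.

Before they start, talk through ten stacks together and write down every rule you catch yourself using. Then have all four of you independently score twenty more, including awkward ones. Aim for about 90% agreement, and close to 100% for sex in good preparations, checking GFP-positive calls separately because empty neuropils flatter the figure, and rewrite any rule that causes disputes. After that, double-score one stack in ten and review the unsure cases weekly.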